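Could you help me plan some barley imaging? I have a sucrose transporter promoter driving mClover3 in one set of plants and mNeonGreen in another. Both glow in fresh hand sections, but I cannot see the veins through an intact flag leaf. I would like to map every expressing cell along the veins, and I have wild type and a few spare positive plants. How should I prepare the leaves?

Most people would fix briefly and move straight to ClearSee, but that can erase fluorescence while producing convincingly transparent leaves. Your map would have false gaps, and wild type would not expose them.

Plan separately for your two proteins. In rice blades, mNeonGreen survives poorly despite scraping or overnight fixation, so start by imaging those plants alive. Scrape a 4 cm length and mount it in phosphate-buffered saline, scraped side towards the objective.

For mClover3, the 90 minutes that suits tdTomato, mKOκ and mTurquoise2 in rice is inadequate. Combine two or three razor strokes on the wet upper surface with three hours of fixation. Put 5 mm pieces in fresh 4% formaldehyde containing 0.1% Silwet L-77, under vacuum at room temperature. Break and restore the vacuum five times, then every 15 minutes. Rinse twice in buffer and clear.

These are only starting points for barley. Use your spare plants to compare live scraped, newly fixed and cleared pieces at identical settings and depth. If shallow cells fade, adjust scraping and fixation before mapping.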